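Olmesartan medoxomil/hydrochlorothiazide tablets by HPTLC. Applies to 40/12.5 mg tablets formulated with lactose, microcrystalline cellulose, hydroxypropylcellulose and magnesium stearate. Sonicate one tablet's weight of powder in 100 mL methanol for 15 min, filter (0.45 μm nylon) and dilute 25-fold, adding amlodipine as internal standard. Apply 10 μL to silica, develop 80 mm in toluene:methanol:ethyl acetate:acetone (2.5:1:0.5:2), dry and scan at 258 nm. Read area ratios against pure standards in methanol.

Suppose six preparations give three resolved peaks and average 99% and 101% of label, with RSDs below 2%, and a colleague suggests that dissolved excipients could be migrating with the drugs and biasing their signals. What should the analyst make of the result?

If your result were wrong despite resolved peaks and tight RSDs, the cause would have to affect every tablet preparation equally while sparing the standards. An excipient hidden under a drug band fits that description, and neither replication nor amlodipine would correct it. Your colleague's suggestion therefore turns on whether these excipients can dissolve, migrate and give a signal.

Each application carries about 160 ng of olmesartan medoxomil and 50 ng of hydrochlorothiazide, so a 2% bias needs a signal equivalent to roughly 3 ng or 1 ng of a strongly absorbing drug. Microcrystalline cellulose is insoluble and stays on the filter. Some lactose and hydroxypropylcellulose will dissolve, but they should remain at or near the origin on silica in this solvent. Magnesium stearate dissolves poorly, and although a trace of stearic acid could migrate, it is essentially transparent at 258 nm, as are the others. After the 25-fold dilution, you are applying at most roughly a microgram of excipient, which is unlikely to distort the bands or change their reflectance.

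The other step your standards cannot check is extraction and filtration, because amlodipine goes in afterwards. Losses there could in principle conceal a positive interference. However, both drugs should dissolve readily in that volume of methanol, and adsorption to nylon should be slight from a concentrated methanolic solution. Losses would also have to offset interference almost exactly for two different drugs to give 99% and 101%, which is implausible.

You should accept the result as about 39.6 mg of olmesartan medoxomil and 12.6 mg of hydrochlorothiazide per tablet. Meaningful bias from these excipients is very unlikely. A placebo track would document specificity if you need formal validation, but the suggestion gives you no reason to reject or correct these values.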